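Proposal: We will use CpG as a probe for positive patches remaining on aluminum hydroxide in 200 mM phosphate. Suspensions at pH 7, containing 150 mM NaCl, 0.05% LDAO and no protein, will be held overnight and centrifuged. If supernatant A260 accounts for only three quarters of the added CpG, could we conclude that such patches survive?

Review: Protein absorbance, the usual objection to A260, cannot matter in these protein-free samples. My concern is that a deficit is being equated with one interaction, when anything that diminishes the signal enlarges the deficit. Hydrogen bonding in some light-oxidised amides is overestimated this way: radicals also deplete the infrared band being followed, probably by associating with neutral molecules.

Here, phosphate makes the adjuvant negative, leaving CpG free and exposed to detergent, so you might infer patches that do not exist.

Partial depletion should first be suspected as LDAO incompatibility. At 0.05%, it can apparently precipitate CpG from neutral saline without visible cloudiness, including in aluminum-free controls. Findings elsewhere are inconsistent, so please measure aluminum-free recovery in your buffer with and without LDAO. Interpret depletion only where those match, and preferably omit the detergent, since there is no protein to keep soluble.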